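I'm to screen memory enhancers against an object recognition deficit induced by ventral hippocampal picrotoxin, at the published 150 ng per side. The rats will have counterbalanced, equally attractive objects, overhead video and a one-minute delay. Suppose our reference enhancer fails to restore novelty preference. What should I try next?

Object bias is the usual suspect, but matching and counterbalancing cover that. What I'm taking on trust is that someone else's dose leaves my animals fit to learn. A treatment that overexcites a circuit can disrupt the behaviour a test relies on, and the score then resembles forgetting. If my rats hardly inspect the samples, I could discard a good enhancer for having little to work on.

This supposedly subconvulsive dose can cause seizure-related signs in most rats and reduce sampling, even without stress and even at 100 ng. Those are leading explanations for the deficit, though unproven, and labs differ, so I must check ours.

Before changing enhancers, I'll score the videos for wet dog shakes, twitching and convulsions, and compare sample exploration with saline. Then I'll pilot lower doses, watching from infusion through testing and for at least 30 minutes. I'll include counterbalanced muscimol too, since dorsal inactivation can impair even one-minute recognition. Screening resumes only if a deficit survives with normal sampling and no signs.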